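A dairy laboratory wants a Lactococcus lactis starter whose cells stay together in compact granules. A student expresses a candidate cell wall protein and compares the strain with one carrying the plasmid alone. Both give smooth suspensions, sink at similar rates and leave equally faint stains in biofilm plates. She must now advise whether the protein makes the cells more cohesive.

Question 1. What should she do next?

She should centrifuge equal-density cultures and leave the pellets intact beneath their medium, then roll both tubes gently at one speed, tracking the upper liquid's OD600 for two hours.

Question 2. Why are her existing measurements insufficient?

They detect clumping in suspension and attachment to surfaces. Neither forces cells together, so attachments requiring tight packing can go unnoticed.

Question 3. What would suggest cohesion?

The expressing strain's liquid would cloud more slowly across independent experiments, showing that its pellet resists dispersal, while total OD after final resuspension would match the control's.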